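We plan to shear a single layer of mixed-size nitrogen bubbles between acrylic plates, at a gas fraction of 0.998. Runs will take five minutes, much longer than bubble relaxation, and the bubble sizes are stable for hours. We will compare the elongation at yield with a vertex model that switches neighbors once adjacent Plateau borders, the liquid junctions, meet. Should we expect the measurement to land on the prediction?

Most people would ask about coarsening, but sizes that hold for hours won't drift much in five minutes.

I would look instead at the step from "the sample is driven slowly" to "everything in it happens slowly." The first doesn't guarantee the second, and a model that follows each local change smoothly to its endpoint can miss an earlier, abrupt finish. Your model keeps every film until its flat length reaches zero. If real films collapse sooner, real bubbles will shed their elongation sooner, and your measurement will fall below the prediction. You might mistake that gap for a segmentation error or an attraction between bubbles.

There is reason to take this seriously. In dense, confined emulsions, a contact can disappear within 50 milliseconds while its flat part is still about one junction width long, and adhesion isn't required. Matching their yielding takes a cutoff on junction center separation about twice the classical one. That factor is model dependent, comes from one system and has no established explanation, so earlier yielding in your foam is a possibility to test.

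Follow many films through their exchanges, measuring flat length, border width and the distance between border centers. Mark where any rapid collapse begins, and see whether that point moves with frame rate or shear rate. Separately, run the model at your size distribution and strain amplitude, with cutoffs from the classical value to about two and a half times it. Find which reproduces the measured yield elongation, and keep the touching rule only if both that fit and the movies support it.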